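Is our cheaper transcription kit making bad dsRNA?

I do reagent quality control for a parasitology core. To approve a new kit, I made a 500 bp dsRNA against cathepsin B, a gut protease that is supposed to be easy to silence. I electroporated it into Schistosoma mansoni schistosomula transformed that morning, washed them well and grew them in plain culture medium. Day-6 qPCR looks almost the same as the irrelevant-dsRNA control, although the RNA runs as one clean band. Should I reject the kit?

Even perfect dsRNA could fail that test. These young larvae are silenced mainly by prolonged soaking, probably because they begin swallowing almost immediately. Pulsing and washing leaves gut transcripts nearly untouched and tegument transcripts about halved, while soaking typically cuts both by over 75%.

Retest without electroporation, keeping about 400 worms for six days in 1 ml of Basch Medium 169 with 5% serum and 30 µg/ml dsRNA. Not every laboratory finds this pattern, so run trusted dsRNA through both procedures, with irrelevant-dsRNA controls, before judging the kit.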